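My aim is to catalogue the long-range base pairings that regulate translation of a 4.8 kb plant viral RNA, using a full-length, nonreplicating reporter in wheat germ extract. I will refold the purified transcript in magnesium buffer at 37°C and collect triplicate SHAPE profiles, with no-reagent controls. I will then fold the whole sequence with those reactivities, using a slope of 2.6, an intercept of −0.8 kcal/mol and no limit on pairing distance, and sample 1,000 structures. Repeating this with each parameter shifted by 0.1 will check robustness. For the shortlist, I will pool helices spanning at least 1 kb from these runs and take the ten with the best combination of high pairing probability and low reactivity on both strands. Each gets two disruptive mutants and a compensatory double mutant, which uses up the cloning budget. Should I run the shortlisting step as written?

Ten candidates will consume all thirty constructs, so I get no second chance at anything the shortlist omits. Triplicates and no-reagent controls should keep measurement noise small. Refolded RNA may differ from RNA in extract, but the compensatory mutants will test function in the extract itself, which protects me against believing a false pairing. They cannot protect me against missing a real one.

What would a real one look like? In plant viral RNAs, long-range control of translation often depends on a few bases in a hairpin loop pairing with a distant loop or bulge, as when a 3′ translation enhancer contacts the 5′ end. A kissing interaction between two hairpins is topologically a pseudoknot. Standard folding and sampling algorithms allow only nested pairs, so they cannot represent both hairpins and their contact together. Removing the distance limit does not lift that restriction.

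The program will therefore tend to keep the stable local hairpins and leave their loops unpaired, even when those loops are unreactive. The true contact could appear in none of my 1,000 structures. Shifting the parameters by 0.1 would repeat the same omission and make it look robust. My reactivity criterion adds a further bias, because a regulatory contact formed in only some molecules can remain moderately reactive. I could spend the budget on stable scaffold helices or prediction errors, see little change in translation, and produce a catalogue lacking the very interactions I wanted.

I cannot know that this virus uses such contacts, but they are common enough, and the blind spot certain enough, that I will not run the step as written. Relaxing the reactivity criterion would remove only part of the bias, because the same data have already shaped the fold, penalising pairing wherever reactivity exceeds about 0.36. How would a contact look if it formed only with the extract's proteins? In buffer, its strands could be highly reactive or tied up in local stems. Even a search of the SHAPE model's loops could then miss it, so some candidates must be chosen independently of the probing.

I will fold and sample the whole sequence both with and without SHAPE, ranking helices by probability within the shared, SHAPE-only and thermodynamics-only classes. Neither high reactivity nor a local partner will disqualify one. Since both folds still forbid crossing pairs, I will also search the loops and bulges of both models for distant complements, requiring conservation in related viruses because short matches arise readily by chance.

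I do not know which source will prove richest, so I will spread the ten tests across three shared helices, two SHAPE-only helices, three thermodynamics-only helices and two crossing contacts. A pairing will enter the catalogue when its double mutant is clearly restored towards wild type relative to both single mutants.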